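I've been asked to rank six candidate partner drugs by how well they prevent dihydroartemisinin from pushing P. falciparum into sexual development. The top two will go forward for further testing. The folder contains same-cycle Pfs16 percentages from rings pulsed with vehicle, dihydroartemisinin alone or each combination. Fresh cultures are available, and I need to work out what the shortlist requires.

First I need to know whether there is any induction to prevent. Dihydroartemisinin can lift Pfs16 positivity in these rings without detectably increasing gametocytes, so my winner might merely suppress a marker. That effect is sparsely documented, so I'll check.

I'll repeat the pulses, block multiplication with N-acetylglucosamine, and compute each arm's 100 × day-4 gametocytaemia / day-1 parasitaemia, counting only obvious D-shaped or elongated forms. If dihydroartemisinin alone exceeds vehicle, I'll rank on those values. If only the stain rises, I'll report that the induction we hoped to block is unconfirmed.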